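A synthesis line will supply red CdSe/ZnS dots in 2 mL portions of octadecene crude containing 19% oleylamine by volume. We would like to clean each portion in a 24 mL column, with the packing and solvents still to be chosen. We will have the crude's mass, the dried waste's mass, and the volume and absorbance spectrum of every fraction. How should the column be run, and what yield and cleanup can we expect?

Start from what produces the numbers. First-exciton absorbance is proportional to dot concentration, so at a fixed path length the amount in a fraction is proportional to Q = absorbance × dilution factor × volume. Recovery is therefore Q(product)/Q(feed). Drying the waste leaves the material washed out of the crude, so removal is dried waste mass divided by crude mass.

For both ratios to be high, the dots must stay put during washing. Precipitation doesn't guarantee that. Ethanol's agglomerates show no visible adhesion to flat slides, and it isn't established whether a bed retains them. Methanol leaves the oil as a separate phase, and dots loaded with it remain on silanized glass. Oil wetting the beads may explain this, although physical trapping could contribute. Ethanol mixes better with oil and ligands, which makes it useful once the dots are captured. These facts lead to the procedure.

1. Mix a little crude with methanol and octadecyl-silanized nonporous glass beads of 70–110 μm. Look for coated beads, then confirm retention on a small column.
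2. Pack the full column and find VE, the volume that clears 99.5% of a dye pulse.
3. Condition with methanol, and load 2 mL of crude with methanol at 10 mL/min.
4. Wash with 2 VE of methanol.
5. Wash with 0.5 VE of ethanol. This order and length work, but aren't known to be essential.
6. Elute with hexane and collect the fluorescent fraction.

Expect both recovery and removal to be about 80%, with fluorescence largely preserved. Calculating Q for each waste fraction locates any losses. If they occur during loading, check wetting and first try less crude. If they occur in ethanol, first try shortening that wash.

Provided the small column holds the dots, run every portion with methanol loading. Otherwise, try a different solvent or coating, or use the centrifuge.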